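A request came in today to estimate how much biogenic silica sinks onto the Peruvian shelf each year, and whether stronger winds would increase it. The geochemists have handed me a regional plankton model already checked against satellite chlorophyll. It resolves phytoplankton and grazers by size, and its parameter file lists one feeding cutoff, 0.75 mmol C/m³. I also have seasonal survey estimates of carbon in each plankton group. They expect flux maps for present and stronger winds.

The silica flux depends on diatoms, and matching chlorophyll doesn't tell me that the model has enough of them. With one cutoff for all grazers, picoplankton can dominate even an upwelling coast, apparently because they are spared too much grazing. I could badly underestimate the flux, and adjusting sinking speed would only hide the error.

So I need the cutoff to grow with grazer size first. I'll use T = 0.012·V^0.27 mmol C/m³ for grazer volume V in µm³. For each grazer, I'll total the preference-weighted prey, subtract T and call any surplus X, otherwise zero. Specific ingestion becomes gmax·X/(X + k)·(1 − exp(−ΛX)), split across prey, with the existing maximum rate gmax and half-saturation k, and Λ = 1 m³/mmol C.

Next I'll try a coefficient of 0.025 and compare both versions, plus the original, with the surveys. I want realistic inshore diatom biomass, seasonal turnover and grazer carbon relative to phytoplankton carbon. Only then will I change the winds.

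My report must say that the scaling is unconfirmed and that the biggest diatoms may not persist, which matters for sinking.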